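Dear colleague,

Someone skimming a fluorine-18 labelling recipe might see a neutral salt used to wash fluoride off its cartridge, and assume that the amino acid ester being labelled is safe from base. Yet heating can still scramble its handedness, probably because the salt carries basic ions off the cartridge too.

DNA footprinting has a similar trap. Chemicals cut a strand at guanines and adenines, and you count the resulting bands on a gel. A thymine substitute, aminoallyl-dU, ought to leave gaps, but for unknown reasons it is cut as well, and its extra bands spoil the count.

The chemistries differ, but in both the procedure makes something that you could attribute to the sample. That brings me to your plan.

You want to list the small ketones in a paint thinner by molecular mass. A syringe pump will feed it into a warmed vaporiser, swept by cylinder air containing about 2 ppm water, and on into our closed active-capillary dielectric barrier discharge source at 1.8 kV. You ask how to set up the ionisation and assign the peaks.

The discharge is your reactive step. Like the cartridge, it can supply a reagent that you never chose, and like the gel, your spectrum will then hold more signals than you expect. You would miss the real ketones and list light compounds that aren't there.

Only knowledge of this source tells us which reagent. With so little water you might predict NO⁺ adducts, but proton transfer can still dominate, from m/z 29, probably N₂H⁺. That would release roughly 320–350 kJ/mol, against 120–150 from H₃O⁺. Small ketones fragment almost completely, and a full scan resembles a collision-induced spectrum of the protonated molecule, MH⁺, even with no collision energy.

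Recounting rescues the gel, but won't rescue you, because different ketones share fragments. Bubble about three quarters of the inlet flow through pure water, upstream of the sample, and allow at least eight minutes. Look for water clusters at 37 and 55 in a blank, and confirm that pure 2-hexanone gives mainly 101 and its hydrate at 119. Then assign your masses from MH⁺, counting each hydrate with its parent.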